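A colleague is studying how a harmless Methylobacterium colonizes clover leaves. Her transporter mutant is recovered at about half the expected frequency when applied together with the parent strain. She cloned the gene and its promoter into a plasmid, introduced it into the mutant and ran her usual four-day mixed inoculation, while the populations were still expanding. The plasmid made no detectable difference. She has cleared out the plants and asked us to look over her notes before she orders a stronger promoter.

Keep the present construct and repeat the competition well into the population plateau. A plasmid can correct a small defect much later than that defect becomes measurable. Even a harvest as growth levels off may show little rescue, so four days cannot establish failure.

This delay is known from only a little work on Pseudomonas effectors in bean, and its cause is untested. She needs her own time course to learn whether it applies on clover.

She should first follow the parent's growth and select harvests during expansion, at the onset of the plateau and late in it. The last should be declared primary, with enough plants sown to reach it. Two weeks is only a first guess. If the defect proves temporary, she must test while it persists.

The stronger promoter can wait. Constitutive expression does not reliably improve rescue, and high expression can handicap even the parent.

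She should mix the mutant and the complemented mutant separately with the parent at 1:1, sampling both mixtures on every date with at least three replicates in each of three experiments. An empty-vector control and plasmid retention counts will show whether the older samples are trustworthy.

The competitive index is the recovered test/parent ratio divided by the applied ratio. Working with logarithms, she should compare the complemented index with both the mutant's index and 1 on each date. No significant gain over the mutant means no detectable rescue. A gain that stops below 1 is partial rescue, and a gain to a value indistinguishable from 1 is consistent with full rescue. The mutant must remain impaired, and confidence intervals should accompany each claim.

If nothing changes late, she should compete the parent carrying the construct against the plain parent on leaves and in rich medium. A leaf-only cost suggests a colonization-specific effect, while a cost in medium suggests general burden. Independent deletions and a single chromosomal copy would come next.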